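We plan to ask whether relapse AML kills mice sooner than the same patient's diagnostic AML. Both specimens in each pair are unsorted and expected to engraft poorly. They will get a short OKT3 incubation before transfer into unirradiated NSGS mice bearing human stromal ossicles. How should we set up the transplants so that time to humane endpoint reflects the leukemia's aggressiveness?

Most people would inject the ossicles and count days. But unsorted specimens carry T cells, and with local delivery these expand despite OKT3 in roughly half of such samples. The clock then stops at whichever comes first, leukemia or graft-versus-host disease, so shorter survival needn't mean more aggressive AML.

Measuring leukemia requires removing that competing endpoint, which intravenous delivery does. Since laboratories report differing results, first compare blood CD3 and ossicle engraftment by both routes in your mice. For the survival comparison, give 1 µg OKT3 per million cells and inject every specimen intravenously.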